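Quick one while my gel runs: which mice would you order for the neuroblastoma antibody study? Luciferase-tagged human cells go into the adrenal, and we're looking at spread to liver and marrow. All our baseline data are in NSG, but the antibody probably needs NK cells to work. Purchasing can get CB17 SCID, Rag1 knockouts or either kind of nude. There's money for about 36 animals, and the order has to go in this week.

I'd order CB17 SCID. They have functional NK cells and complement, are well established for neuroblastoma xenografts, and have almost no immunoglobulin to compete with your antibody. Make sure purchasing doesn't substitute SCID beige or NOD SCID, both of which have impaired NK function.

Expect less or slower spread than in NSG, so your baseline won't transfer directly. I'd use the animals like this:

1. Order all 36 as one sex, aged six to eight weeks, with delivery of 30 deferred if possible.
2. Implant six as a pilot to confirm take and the timing of liver and marrow spread.
3. Randomise the remaining 30 by luciferase signal about a week after implantation, giving up to 15 each for antibody and isotype control.
4. Image livers and hind limb bones ex vivo, since the adrenal signal swamps nearby deposits, and confirm marrow disease by flow cytometry or human-specific qPCR.

A new strain can leave deposits too small to image. That may not happen in your model, so check by sectioning any dark pilot livers, and score by histology if deposits are common. If the pilot still shows too little spread, switch to tail vein injection, accepting that it tests colonisation only. Rag1 knockouts are my second choice, and are better if you plan radiation or DNA-damaging chemotherapy, to which SCIDs are hypersensitive. I'd skip both nudes, as their high NK activity could leave too few metastases to measure.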